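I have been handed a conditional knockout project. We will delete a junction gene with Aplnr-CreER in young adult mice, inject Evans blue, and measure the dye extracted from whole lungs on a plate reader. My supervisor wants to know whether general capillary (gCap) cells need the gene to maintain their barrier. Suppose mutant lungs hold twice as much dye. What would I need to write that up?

Whole-lung dye adds up leakage from every vessel, and this driver recombines in some arteries and veins as well as gCap cells. That small minority can dominate a phenotype: deleting Lats1/2 with it produces mostly venous lesions. So I need the leak's location. Capillary markers won't settle that, because targeted veins share them. I'll section age- and treatment-matched mutant and control reporter lungs after giving a fixable tracer, identifying veins and arteries by anatomy plus Slc6a2 and αSMA staining. I'll attribute the defect to the vessels where tracer escapes.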